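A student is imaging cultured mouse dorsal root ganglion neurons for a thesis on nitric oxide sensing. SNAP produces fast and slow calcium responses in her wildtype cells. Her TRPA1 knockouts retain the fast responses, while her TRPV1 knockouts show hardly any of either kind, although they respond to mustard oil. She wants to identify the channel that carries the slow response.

Must TRPV1 carry it?

No. Deleting TRPV1 can nearly eliminate TRPA1-mediated SNAP responses, and strong mustard oil can conceal that deficit.

Which experiments distinguish carrying from supporting?

She should block each channel acutely in wildtype cells. Slow responses that survive BCTC but vanish with AP-18 implicate TRPA1. Recovery in TRPV1 knockouts sensitized with forskolin and m-3M3FBS strengthens that reading.

Will other agonists behave similarly?

Not necessarily. Evidence is scant, labs disagree, and many knockout neurons respond to lidocaine or hemin. She should pilot each agonist, recording amplitudes and responder counts.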